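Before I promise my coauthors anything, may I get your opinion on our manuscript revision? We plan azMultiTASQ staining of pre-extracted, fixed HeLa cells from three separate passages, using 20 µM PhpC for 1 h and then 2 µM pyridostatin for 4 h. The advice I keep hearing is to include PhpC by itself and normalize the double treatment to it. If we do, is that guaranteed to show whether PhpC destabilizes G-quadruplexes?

No. It will expose the baseline shift, but it cannot prove destabilization. You do need that sample: under your conditions PhpC itself gives a roughly four- to fivefold increase in cytoplasmic foci, which makes pyridostatin alone a misleading reference.

Expect pyridostatin's fold rise to be smaller after PhpC. A higher starting count has that effect through arithmetic alone, however, and the source of the extra foci is unsettled. They may reflect stress and translation-related processes involving G-quadruplexes, or RNA gathered into extraction-resistant granules that push counts toward a ceiling. A ceiling would limit the rise without any unfolding.

For each passage, prepare untreated, pyridostatin, PhpC and double-treated coverslips together. Score nuclei and cytoplasm separately without changing thresholds. Give absolute and fold increases from untreated to pyridostatin, and from PhpC to the double treatment.

Then repeat all four for γH2AX, using 10 µM pyridostatin. PhpC does not move that baseline and approximately halves the induced fold rise.

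Promise your coauthors those two panels, with the claim worded as PhpC reducing pyridostatin-induced DNA damage.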